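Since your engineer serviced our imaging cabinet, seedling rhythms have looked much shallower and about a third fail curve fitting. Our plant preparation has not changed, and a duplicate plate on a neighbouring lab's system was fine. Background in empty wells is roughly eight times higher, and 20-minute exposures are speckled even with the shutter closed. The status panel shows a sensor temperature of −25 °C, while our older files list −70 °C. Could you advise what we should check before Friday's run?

The camera's cooling is almost certainly the problem. At −25 °C the sensor produces far more dark current, which explains the speckling and background that are masking your rhythms.

First check whether the setpoint was reset during servicing, and restore −70 °C. If it is already correct, check that the fan runs, the vents are clear, the cooler's power is connected and any coolant is circulating. Once the temperature has been stable for 30 minutes, compare a 20-minute closed-shutter exposure with an older one at the same gain and binning. If they match, take fresh dark frames and go ahead.

If it won't hold −70 °C, switch the cooler off and send us both images and the temperature readings for an urgent revisit. Please reserve your neighbours' system for Friday as a fallback.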